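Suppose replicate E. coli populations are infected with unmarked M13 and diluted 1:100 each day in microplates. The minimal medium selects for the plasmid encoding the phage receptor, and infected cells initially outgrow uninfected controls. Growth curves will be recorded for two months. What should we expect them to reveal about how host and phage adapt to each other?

Begin with what produces a curve. Each transfer allows log₂(100) ≈ 6.6 generations, giving about 400 in two months. Over such a span, hosts evolve faster growth on their own, and M13 can disappear from most populations despite plasmid selection, for reasons still unsettled. Fast growth is therefore expected with or without phage.

It follows that phage need their own measurement. Regularly freeze every population, controls included, and spot 2 µl of cell-free filtrate on a 0.7% LB agar overlay containing 200 µl of uninfected ancestor. Check negative spots by PCR for phage genes.

Retention in this regime requires susceptible ancestral hosts. At each transfer, mix 196 µl of medium, 2 µl of previous culture at density N, and 2 µl of a 1:100 dilution of overnight uninfected ancestor whose undiluted density is A. The fresh fraction is

f = 0.02A / (2N + 0.02A),

or about 1% when A ≈ N. That this suffices is known from experience and does not follow from the arithmetic. It also adds gene flow and horizontal transmission, so give infected and control populations the same supplement from the first transfer.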